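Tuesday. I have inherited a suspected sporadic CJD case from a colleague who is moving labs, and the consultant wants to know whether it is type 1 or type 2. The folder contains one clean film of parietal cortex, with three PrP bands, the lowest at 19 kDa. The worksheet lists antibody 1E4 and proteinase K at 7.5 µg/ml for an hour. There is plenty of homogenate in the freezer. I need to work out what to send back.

Ordinarily I would see 19 kDa and write type 2, but that rule assumes thorough digestion, and 7.5 µg/ml is mild. My instinct says that incomplete cutting could only push a band upward. With 1E4 that instinct is unsafe. Type 1 can appear at 19 kDa in the 5–10 µg/ml range, with 21 kDa taking over only beyond 25. Abnormal PrP that is mostly protease-sensitive can look similar, and even non-CJD brain can leave a faint band on overexposed film.

So today's reply will give the size, antibody and digestion conditions, and say that the type is undetermined. I won't write "probably type 2" when type 1 alone could explain this film.

Rerunning the old digest on a longer gel would only resolve the same fragment better. I need fresh, equal aliquots at 0, 5, 10, 25, 50 and 100 µg/ml, each held for one hour at 37 °C. Our type 1, type 2 and non-CJD standards get all six doses too. One set of membranes goes into 1E4 and its twin into 3F4.

I'll look at the standards first. A dose is usable only when they show 21 kDa, 19 kDa and nothing, in that order, which will probably mean 50 and 100.

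Then I'll trace the patient's band. If it holds at 19 kDa and 3F4 agrees, I can support type 2. If it yields to 21 kDa, that supports type 1, and the early band is no proof of a mixture. Both would have to last for me to suspect one.

What if everything fades around 25 and 3F4 is blank? I would assign neither type, request PRNP sequencing, and try phosphotungstate enrichment with and without enzyme beside non-CJD brain. Five rungs on the 1E4 blot would instead point toward variably protease-sensitive prionopathy.

The evidence behind this worry is slim, so I'll watch whether our own type 1 standard shifts.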